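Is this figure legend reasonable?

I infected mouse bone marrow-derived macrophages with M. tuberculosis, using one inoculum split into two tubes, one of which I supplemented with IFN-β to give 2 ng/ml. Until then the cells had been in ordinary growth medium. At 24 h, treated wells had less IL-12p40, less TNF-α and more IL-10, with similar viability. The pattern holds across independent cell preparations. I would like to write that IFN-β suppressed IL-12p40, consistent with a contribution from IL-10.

Best answer: Yes, that reading is sound. Reasoning from higher IL-10 to lower IL-12 goes wrong when macrophages get IFN-β some 8–12 h ahead of the bacteria, because p40 and TNF-α can then rise along with IL-10. Your IFN-β was in the inoculum, so the cells met both together. Suppression is the expected response, and you don't need a pretreatment series to report it.

Analyze it in the ordinary way. For each cell preparation, divide the treated p40 concentration by the infection-only concentration. Percent suppression is 100 × (1 − that ratio). Report the average and its uncertainty across preparations. A loss of around two thirds would be unsurprising.

For the legend, I would write, "IFN-β added at infection reduced IL-12p40 and TNF-α and increased IL-10 at 24 h."

Keep "consistent with" for the mechanism. To go further, compare proportional suppression with and without IL-10 signaling, giving each condition its own control because removing IL-10 raises the baseline. Expect suppression to weaken substantially without disappearing.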